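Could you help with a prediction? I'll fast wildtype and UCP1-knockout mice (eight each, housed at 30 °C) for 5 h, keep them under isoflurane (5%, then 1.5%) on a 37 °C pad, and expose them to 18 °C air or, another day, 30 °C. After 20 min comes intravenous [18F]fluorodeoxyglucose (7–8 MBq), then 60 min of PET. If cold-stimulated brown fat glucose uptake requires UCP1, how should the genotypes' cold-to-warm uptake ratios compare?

Your prediction depends on the wildtypes actually mounting a cold response. The usual cold-activation FDG method relies on an awake animal sensing cooling and sending sympathetic drive from the brain to its brown fat. Anaesthesia is normally introduced for imaging after the tracer has been taken up.

Your mice are anaesthetised throughout. Isoflurane lowers the core temperature at which cold defences begin, roughly by degrees at this dose, and also inhibits adrenergically stimulated thermogenesis in brown adipocytes. Meanwhile, the 37 °C pad warms the core and a large area of skin. Air at 18 °C is a real challenge for an awake mouse, but a warmed, anaesthetised one is unlikely to reach its lowered threshold. Mild suppression would leave a genotype difference visible, but together these conditions should remove most of the stimulus. Anaesthetised protocols can work with an injected β3 agonist because that bypasses cold sensing.

Housing at 30 °C also lowers UCP1 content and thermogenic capacity. Alone, that would shrink the wildtype response without abolishing it, so it is the lesser concern.

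I would expect cold-to-warm ratios near 1 in both genotypes, even if cold-stimulated uptake fully requires UCP1. Their similarity would therefore say nothing about UCP1 independence. Instead, expose awake mice to 18 °C or 30 °C without the pad for an hour or two, inject FDG while they are conscious, and allow 45–60 minutes of uptake at that temperature before anaesthetising for a short static scan. Monitor the knockouts for hypothermia. Under those conditions, your hypothesis predicts a wildtype ratio clearly above 1 and a knockout ratio near 1.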